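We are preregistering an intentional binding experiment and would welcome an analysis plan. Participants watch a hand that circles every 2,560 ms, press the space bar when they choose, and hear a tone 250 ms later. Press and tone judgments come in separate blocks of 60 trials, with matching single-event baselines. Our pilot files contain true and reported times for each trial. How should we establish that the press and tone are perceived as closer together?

Make a trial-level model comparison your primary test. Even in separate blocks, people can report the wrong event. Doing so on 4% of trials would move each mean about 10 ms inward, which can be statistically reliable without any perceptual change.

1. Measure every report from the press. Keep reports near the other event, since trimming can miss errors and remove real, intermittent binding.

2. Take each person's baseline mean errors, bA and bO, and variances, vA and vO. Fix A ~ Normal(bA, vA) and O ~ Normal(250 + bO, vO). Their densities, fA and fO, form the null model.

3. Fit false reporting with one shared p. Press reports follow (1 − p)fA + p·fO, and tone reports follow (1 − p)fO + p·fA.

4. Fit causal inference with a free prior c, approximating likelihoods from about 100,000 simulated pairs of A and O. Compute D = O − A − μ, V = vA + vO + s², and q = cL/[cL + (1 − c)/T], where L is the Normal(0, V) density at D. Use s = 10 ms and T = 250 ms, and keep μ = 0 because you have one delay. The integrated estimates are A + D·vA/V and O − D·vO/V. Probability matching reports these with probability q and the raw signals otherwise. Model averaging weights integrated and raw values by q and 1 − q.

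5. Maximize each person's likelihoods and compare AIC, calling differences below about 2.5 ties. The causal-inference variants can be hard to separate, so simulate your 60-trial blocks and check that you recover the generating models and parameters.

6. Report p, how many participants each model fits best, and group results with and without those favoring false reports. Preregister that exclusion, because a minority can drive a pooled fit. Favoring false reports does not prove that someone lacks binding.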